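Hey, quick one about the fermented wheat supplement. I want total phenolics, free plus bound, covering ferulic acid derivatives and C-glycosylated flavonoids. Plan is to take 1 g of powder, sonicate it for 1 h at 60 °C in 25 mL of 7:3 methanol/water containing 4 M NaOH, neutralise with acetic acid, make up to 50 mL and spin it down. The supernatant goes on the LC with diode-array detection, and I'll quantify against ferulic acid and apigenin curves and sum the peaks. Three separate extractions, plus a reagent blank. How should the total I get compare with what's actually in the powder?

Your total will probably come out low, with a distorted profile too.

Alkali does release ester-bound ferulic acid, but 4 M NaOH at 60 °C for an hour, sonicated in air, is harsh. Phenolates oxidise readily, and your free phenolics are exposed from the start. Ferulic acid is comparatively robust, so its loss may be modest, but sinapic and especially caffeic acid fare worse. The flavonoids' C-linked sugars resist hydrolysis, but the flavone ring itself can open and break down. Soluble feruloyl esters will also lose their identity and appear as ferulic acid. Triplicates share these losses, and the blank can't reveal them.

I'd extract the free fraction first in plain aqueous methanol and measure the flavonoids there. Then hydrolyse the residue in about 2 M NaOH at room temperature, under nitrogen and in the dark. Hydrolyse some of the extract too if you want soluble conjugates. To find how much either method loses, spike ferulic acid and vitexin in before the alkali and compare with spikes added after neutralisation.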